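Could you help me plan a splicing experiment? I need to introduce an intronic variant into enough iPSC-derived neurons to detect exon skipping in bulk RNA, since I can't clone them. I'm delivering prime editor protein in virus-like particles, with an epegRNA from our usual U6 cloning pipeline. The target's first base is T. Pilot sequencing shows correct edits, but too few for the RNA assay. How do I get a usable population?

Most people would raise the dose, but that leaves any guide defect in place. Check whether your pipeline added a G before the T. That overhang probably hinders loading of the short-lived editor and sometimes cuts editing roughly three- to fivefold. If it is there, remake the spacer at 20 bases in two forms, one starting with the native T and one with G replacing it. Your neurons may differ from the few systems examined, so compare both with your current guide at equal, subsaturating particle doses. Use the strongest for the splicing assay.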